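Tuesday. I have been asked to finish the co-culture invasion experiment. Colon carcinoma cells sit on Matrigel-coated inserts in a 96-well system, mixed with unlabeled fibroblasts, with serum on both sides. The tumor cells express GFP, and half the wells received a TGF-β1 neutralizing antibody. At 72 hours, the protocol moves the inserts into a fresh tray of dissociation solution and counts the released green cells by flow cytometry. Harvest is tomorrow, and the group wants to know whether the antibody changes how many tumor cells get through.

That transfer bothers me. Only cells still clinging to the underside will reach the fresh tray. Anything that invaded and then let go during these three days stays in the old plate. If the antibody loosens anchoring, I could get matching cytometer counts even though more treated cells went through.

So I need to keep the old plate and move the inserts gently. I will call the usual released-cell total U. For D, I will pellet each well's medium, count viable green cells, and add the green cells on its floor. These wells are small enough to image whole, which avoids extrapolating from fields. The cytometer counts must also be scaled to the full sample volume before I add anything.

I will show U and D separately, compare U + D, and calculate D/(U + D) to see what the protocol misses. I have no correction factor to borrow, and I do not know how large the loss is with Matrigel. Cells can also multiply or die down there, so any difference needs viability and division checks before I call it invasion.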